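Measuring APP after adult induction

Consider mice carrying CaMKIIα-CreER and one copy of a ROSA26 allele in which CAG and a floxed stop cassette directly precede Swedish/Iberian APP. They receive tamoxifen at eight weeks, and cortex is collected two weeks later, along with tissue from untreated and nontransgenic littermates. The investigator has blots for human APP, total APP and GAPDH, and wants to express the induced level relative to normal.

When CreER drives tetO-APP through a tTA converter, the choice of converter matters: ztTA can yield nothing despite its strong promoter, making ROSA-LNL-tTA the default. Here, excision places APP directly under CAG. No converter is involved, so ordinary quantification applies. Confirm the human APP band, then divide each total APP/GAPDH ratio by the nontransgenic mean ratio. Read leak from the untreated mice carrying both alleles. Expect roughly twofold expression in induced heterozygotes, which is normal for this allele and gives no reason to troubleshoot the cross.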